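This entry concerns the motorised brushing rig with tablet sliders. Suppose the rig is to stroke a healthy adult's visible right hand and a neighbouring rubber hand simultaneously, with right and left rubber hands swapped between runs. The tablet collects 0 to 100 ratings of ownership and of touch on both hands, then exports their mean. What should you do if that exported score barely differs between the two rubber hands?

Recover the individual slider values before adjusting the rig. A left rubber hand reduces ownership, yet people go on reporting touch on both hands. The exported mean blends a rating that falls with one that stays high, which can conceal the effect of side. High touch values do not mean that the control has failed.

Change the export so that each slider has its own column, and report touch separately. Then calculate right-minus-left ownership for every participant and test the mean difference against zero as your primary result.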